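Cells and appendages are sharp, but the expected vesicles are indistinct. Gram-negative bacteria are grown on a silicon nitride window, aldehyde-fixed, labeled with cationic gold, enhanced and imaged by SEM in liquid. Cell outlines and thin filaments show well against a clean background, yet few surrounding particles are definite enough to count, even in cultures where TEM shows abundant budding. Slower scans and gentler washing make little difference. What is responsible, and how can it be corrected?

The likeliest cause is insufficient membrane contrast. Cationic gold marks charged surfaces, outlining cells and filaments well, but a small vesicle probably carries only a few grains and is otherwise nearly as transparent as water. Slower scanning cannot supply the missing contrast.

Stain the membranes themselves with a modified NCMIR counterstain after gold enhancement. In a hood, apply 2% osmium tetroxide with 1.5% potassium ferrocyanide for 20 minutes, in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. Follow with filtered 1% thiocarbohydrazide for 20 minutes, 2% aqueous osmium for 30 minutes, 2% uranyl acetate overnight at 4 °C and fresh 0.4% lead citrate for 2 minutes, washing thoroughly with water after each. Osmium binds lipid, thiocarbohydrazide anchors more osmium, and uranium and lead add contrast. If uranium is restricted, try osmium, thiocarbohydrazide and osmium again, checking on known vesicles that this suffices.

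Compare gold with and without counterstain on sibling windows, including TEM-checked isolated vesicles on poly-L-lysine and a medium-only blank to reveal precipitate.

- If vesicles appear with heavy metals, contrast was the limitation. Count on counterstained windows, and keep a gold-only sibling for the filaments.
- If isolated vesicles show but the culture has few, they are floating away or lying too far from the window. Coat it with poly-L-lysine and add fixative before any rinse.
- If even isolated vesicles remain indistinct after the full counterstain, they are probably too small. Check their TEM diameters, since counting becomes unreliable below roughly 50 nm, and try a thinner window if available.

In that last case, count by negative-stain TEM or cryo-TEM and use liquid SEM for cell arrangement.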